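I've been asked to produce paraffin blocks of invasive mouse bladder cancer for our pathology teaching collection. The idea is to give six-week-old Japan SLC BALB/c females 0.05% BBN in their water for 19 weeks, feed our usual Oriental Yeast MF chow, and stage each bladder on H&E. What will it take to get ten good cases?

Different mice, I think. Under these conditions, fewer than one in five females gets bladder cancer. Most get invasive cancer of the renal pelvis or ureter, which probably explains why they waste and die early. Purified AIN-93G without added alanine all but prevents those tumors through week 17, for unknown reasons, but still gives bladder cancer in only about half. If I kept the females, I'd have to hold their diet constant and section both pelves and both whole ureters with each bladder. The collection needs bladders, so I'll order C57BL/6J males.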